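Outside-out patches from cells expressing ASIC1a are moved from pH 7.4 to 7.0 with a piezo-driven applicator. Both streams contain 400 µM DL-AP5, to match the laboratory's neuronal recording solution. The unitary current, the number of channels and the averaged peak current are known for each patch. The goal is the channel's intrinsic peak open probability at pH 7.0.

With N channels each passing current i, mean current is I = NiP, so open probability is P = I/(Ni). Protons set P = Pmax/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation and n is the Hill coefficient. At the curve's foot, raising pH50 by d multiplies P by approximately 10^(nd). Illustrative values of n = 3 and d = 0.1 nearly double it. Glutamate acts this way, and the racemate's L-AP5 also potentiates ASIC1a, so your quotient describes a drug-enhanced channel. Measure in 50 µM pure D-AP5 instead. Evidence remains sparse, so check against drug-free sweeps at identical pH.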